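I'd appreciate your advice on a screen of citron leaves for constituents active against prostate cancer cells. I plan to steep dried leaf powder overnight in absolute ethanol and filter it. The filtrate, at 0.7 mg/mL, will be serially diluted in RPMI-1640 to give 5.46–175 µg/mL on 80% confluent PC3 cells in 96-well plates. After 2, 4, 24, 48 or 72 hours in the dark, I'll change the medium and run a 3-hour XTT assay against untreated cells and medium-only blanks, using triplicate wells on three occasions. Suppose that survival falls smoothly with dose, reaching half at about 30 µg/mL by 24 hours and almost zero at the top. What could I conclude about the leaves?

Your stock concentration sets how much solvent reaches the cells, so it is worth working that out first. Getting 175 µg/mL from a 0.7 mg/mL filtrate is only a fourfold dilution. Since the filtrate is in absolute ethanol, your top wells will contain 25% ethanol. The apparent half-survival point of 30 µg/mL corresponds to about 4.3%, and even the lowest dose carries about 0.8%. Ethanol and extract fall together through the series, while your untreated controls receive neither.

For this to be harmless, the cells would have to tolerate those levels for a day. As a rough guide, cultured cells tolerate 0.5–1% ethanol, lose substantial viability at 3–5% over 24 hours, and die rapidly at 25%. Evaporation will reduce the exposure somewhat, but too slowly to rescue the top wells. The solvent alone could therefore produce both the midpoint and the bottom of your curve, and would do so on all three occasions.

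Leaf pigments and reducing compounds can also interfere with XTT. Your medium change should remove most of them, however, and they would tend to raise apparent survival, so they are a poor explanation for this decline.

You could conclude nothing yet about activity in the leaves, because the likeliest cause of that curve is ethanol toxicity. Active constituents may be present, but this design cannot reveal them. Evaporate the filtrate and redissolve the residue at 35 mg/mL or more in DMSO or ethanol, so that the top dose contains no more than 0.5% solvent, and check for precipitation in medium. Keep the solvent level constant in every well, including the controls. Running plain ethanol at 0.8–25% alongside the original series would show how much of the first curve it explains. If the concentrated extract still lowers survival against its matched vehicle, compare it on nonmalignant prostate cells before calling the effect selective.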